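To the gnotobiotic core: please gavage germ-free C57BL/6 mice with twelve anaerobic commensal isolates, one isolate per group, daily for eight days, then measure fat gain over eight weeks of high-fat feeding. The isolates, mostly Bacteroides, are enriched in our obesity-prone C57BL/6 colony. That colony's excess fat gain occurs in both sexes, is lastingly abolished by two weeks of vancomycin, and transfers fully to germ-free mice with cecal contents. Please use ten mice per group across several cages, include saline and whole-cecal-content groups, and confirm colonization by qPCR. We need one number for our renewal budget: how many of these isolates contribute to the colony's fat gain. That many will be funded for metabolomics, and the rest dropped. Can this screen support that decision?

For your count to be meaningful, the phenotype must be microbial, the screen must detect it, and each isolate must act alone as it does in the colony.

Full transfer with cecal contents establishes the first point. Your cecal and saline groups, replicate cages and qPCR address the second, and sex is no obstacle because both are affected. Vancomycin might seem to argue against Gram-negative Bacteroides, but oral dosing can reach gut concentrations that deplete them too, so it does not exclude your candidates.

The third point has no such support. Both the antibiotic and transfer results concern whole communities, whereas each test group would carry one organism. Bacteroides release sugars and fermentation products that other bacteria use, and many deconjugate bile acids that others then modify. An isolate could therefore be essential to the excess fat gain yet do nothing alone. Conversely, an isolate could add fat to a germ-free mouse simply by filling an empty gut, while explaining none of your colony's excess. You could get zero hits with every control working, or several irrelevant ones, so the count is not even a reliable minimum.

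This screen therefore cannot support the funding decision, and we propose testing the isolates within a community. We would first give germ-free mice cecal contents from your vancomycin-cured animals, with or without all twelve isolates, alongside your two controls, using qPCR to establish which isolates the background lacks and which engraft. If the pool restores fat gain, we would omit isolates in groups and then singly, since related strains may substitute for one another. If it does not, the candidate list needs revisiting. Please budget for that staged experiment, and leave the metabolomics number provisional until it is done.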